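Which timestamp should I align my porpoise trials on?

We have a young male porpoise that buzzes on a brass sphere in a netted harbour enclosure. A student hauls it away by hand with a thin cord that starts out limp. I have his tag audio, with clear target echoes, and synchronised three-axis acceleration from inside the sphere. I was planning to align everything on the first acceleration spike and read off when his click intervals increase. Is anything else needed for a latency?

Align on his echoes instead. That spike comes as the cord goes taut and rolls the attachment point towards your student. A sphere sounds nearly identical as it rolls, so you could be charging him for roughly 100 ms in which he had nothing to react to. That is about a whole porpoise response time.

Filter at 100–250 kHz, take the Hilbert envelope, and stack the segments following each click into a plot of range against time. A brisk haul produces a V as the sphere first nears and then recedes. Its apex is your zero. Leave out gradual or obscured turns, then find when interval increases first exceed chance.

Keep the acceleration as a measure of haul strength, using its root mean square over the 500 ms after the spike, with gravity removed.

Check your own spike-to-apex gap, and make sure that echo strength and slope barely shift within it, since his missing that motion is an inference. The apex slightly trails the first real displacement, so if it is rounded, or he responds at or before it, quote latency from the first slope change as well.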